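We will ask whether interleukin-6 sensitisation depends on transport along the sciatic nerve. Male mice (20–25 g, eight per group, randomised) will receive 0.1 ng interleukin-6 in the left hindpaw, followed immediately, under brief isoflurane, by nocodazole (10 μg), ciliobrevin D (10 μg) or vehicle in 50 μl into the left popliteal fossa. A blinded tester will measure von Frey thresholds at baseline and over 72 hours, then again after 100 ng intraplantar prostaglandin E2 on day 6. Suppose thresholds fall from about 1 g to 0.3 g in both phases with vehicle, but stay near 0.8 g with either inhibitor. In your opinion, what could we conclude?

If this experiment wrongly implicated nerve transport, the unseen step would probably be where the inhibitors acted, since vehicle controls for the injection and anaesthesia but cannot track drug spread. Fifty microlitres is generous for a mouse popliteal fossa, and some drug will enter the circulation. However, 10 μg is only 0.4–0.5 mg/kg. Distributed through the body, an injectate of roughly 0.5–0.7 mM would fall to around 1–2 μM before binding and clearance. That leaves some room for a distant nocodazole effect, but is well below the tens of micromolar usually needed for ciliobrevin. Protection by both favours action near the injection, which contralateral dosing could confirm.

A second route to error is impaired conduction or movement masking sensitisation. This would have to persist for six days after one dose and offset hypersensitivity almost exactly, in both phases and with both compounds. A substantial block should instead push thresholds above baseline, so steady values near 0.8 g make this unlikely.

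Finally, neither drug is perfectly selective for axonal transport. Yet they are chemically unrelated, with one disrupting microtubules and the other inhibiting dynein. Separate off-target effects giving the same result would be a considerable coincidence, and transport is the simplest shared process linking a paw stimulus to a drug given behind the knee.

The result would therefore support the conclusion that microtubule- and dynein-dependent transport along the sciatic nerve, most likely retrograde, is needed for most of the initial interleukin-6 hypersensitivity and for establishing priming to prostaglandin E2 in male mice. It would not identify the cargo or show that transport maintains priming once established, because the inhibitors were given only at induction.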